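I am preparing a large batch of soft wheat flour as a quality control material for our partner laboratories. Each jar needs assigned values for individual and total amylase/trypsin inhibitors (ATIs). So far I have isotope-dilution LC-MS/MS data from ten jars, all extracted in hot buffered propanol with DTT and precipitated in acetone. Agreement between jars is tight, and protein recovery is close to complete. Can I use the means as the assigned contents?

Hold off on assigning them. Your data support homogeneity, but a repeatable loss would look just as precise. Plain ammonium bicarbonate is likely to give a larger total, mainly from better recovery of 0.19, 0.53 and WASI, while CM values should change little. ATIs barely register in a protein balance, and isotope-labelled peptides cannot reveal protein that never reached the digest.

1. Weigh replicate 50 mg portions. Shake each for 30 minutes at ambient temperature with 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8, collect the supernatant and repeat.
2. Evaporate the combined extracts under vacuum. Reconstitute in equal parts 1-propanol and pH 8.5 Tris, add your standards, reduce, alkylate, dry and leave overnight with trypsin.
3. Process matching portions your present way and compare each inhibitor. This check matters because laboratories have not consistently found the same ranking.
4. Look for missing ATI in the acetone supernatant and the extracted flour.

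If bicarbonate comes out higher, assign those values instead of rescaling the old ones. State the extraction on the data sheet, since neither procedure is known to be exhaustive.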